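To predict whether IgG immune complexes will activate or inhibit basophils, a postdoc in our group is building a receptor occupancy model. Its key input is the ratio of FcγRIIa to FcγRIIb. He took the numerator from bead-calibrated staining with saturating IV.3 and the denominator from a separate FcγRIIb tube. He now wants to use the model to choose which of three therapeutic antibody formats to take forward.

Remeasure the numerator before ranking anything, pretreating every FcγRIIa tube on ice with 10 µg/mL unlabeled aglycosylated 2B6 for about 15 minutes and leaving it in during IV.3 staining. Omit it from the FcγRIIb tube. Saturating IV.3 reports roughly IIa + f × IIb, where f is the fraction of FcγRIIb bound, so his ratio is too high by about f and favors activation. Validated Fc block can stay, but does not remove this error. Because findings vary among laboratories, verify that 2B6 nearly abolishes B-cell staining while sparing monocytes.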